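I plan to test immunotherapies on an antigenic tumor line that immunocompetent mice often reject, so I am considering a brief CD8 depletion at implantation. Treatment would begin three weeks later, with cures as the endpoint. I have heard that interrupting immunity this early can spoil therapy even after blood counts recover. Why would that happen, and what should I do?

Counts don't measure function. In some models, blocking lymphocyte trafficking at implantation prevents cures by radiation plus anti-CTLA4 despite full blood recovery. CD40L blockade also prevents them and eliminates tumor-specific CD8 cells bearing CD103, so lost tissue residency is one possible explanation. Anti-CD8 defeats this therapy when treatment begins during depletion, but whether it does three weeks later is unsettled.

Pilot 200 µg intraperitoneally at inoculation against isotype. If take improves and counts fall and rebound, proceed, treating size-matched undepleted tumors identically and staining both groups' tumor-specific CD8 cells for CD103.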